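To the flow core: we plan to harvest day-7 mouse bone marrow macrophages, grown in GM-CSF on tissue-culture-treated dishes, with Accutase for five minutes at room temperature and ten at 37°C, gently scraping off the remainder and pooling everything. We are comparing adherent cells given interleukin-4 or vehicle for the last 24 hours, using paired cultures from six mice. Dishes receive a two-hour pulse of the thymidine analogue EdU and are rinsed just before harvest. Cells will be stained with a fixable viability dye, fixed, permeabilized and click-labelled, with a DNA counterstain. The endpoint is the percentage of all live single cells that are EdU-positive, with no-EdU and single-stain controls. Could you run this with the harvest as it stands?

The endpoint is a proportion, so incomplete recovery matters only if the harvest alters the label or selects cells by cycle stage. Accutase is proteolytic and can strip surface epitopes, but EdU sits in DNA and no surface marker is being measured. Its EDTA could bind the copper needed for the click reaction, although the washes around staining and fixation will dilute it to insignificance. Fifteen minutes of digestion after EdU has been rinsed away also offers little opportunity for further labelling.

Adhesion deserves more thought. Macrophages grip treated plastic tightly, and interleukin-4 may change that grip, so enzyme alone could release different subsets from the two arms. Scraping and pooling the remainder addresses this. The rinse may remove rounded mitotic cells, but after a two-hour pulse most labelled cells should still be in S or G2. It also removes many of the floating cells that GM-CSF generates, which suits a comparison of adherent cells.

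Scraping will rupture some cells, and the viability dye, applied before fixation, will exclude those that remain as events. Could that loss distort the result? With a true labelled fraction of 10%, losing a fifth of the cells at random changes nothing, and losing that many exclusively from the unlabelled population gives only 12.5%. A large artefact would require heavy or strongly S-phase-selective destruction, which is not expected from gentle scraping after enzymatic loosening.

Interleukin-4 can also promote fusion, but extensive giant-cell formation generally takes days, and the endpoint is explicitly limited to single cells. EdU toxicity has little time to develop, and the no-EdU and single-stain controls cover background and spillover. Pairing accounts for differences between mice.

None of these concerns warrants changing the protocol. The experiment can be run with the harvest as it stands.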